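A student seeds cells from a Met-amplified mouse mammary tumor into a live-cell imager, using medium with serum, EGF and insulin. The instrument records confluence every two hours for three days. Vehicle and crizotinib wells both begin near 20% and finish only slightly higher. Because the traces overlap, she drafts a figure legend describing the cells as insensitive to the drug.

**1. Is her legend justified?**

No. The controls barely grew, leaving almost nothing to inhibit.

**2. What might the medium lack?**

It may lack enough hepatocyte growth factor (HGF). Met-amplified cells can still need this ligand despite serum, EGF and insulin. Findings are limited and differ between labs, so she must test her own cells.

**3. What should she do?**

She should derive cells with 250 ng/mL HGF from first plating, then image vehicle and 500 nM crizotinib wells with and without HGF. Losing HGF-driven growth under drug indicates sensitivity.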